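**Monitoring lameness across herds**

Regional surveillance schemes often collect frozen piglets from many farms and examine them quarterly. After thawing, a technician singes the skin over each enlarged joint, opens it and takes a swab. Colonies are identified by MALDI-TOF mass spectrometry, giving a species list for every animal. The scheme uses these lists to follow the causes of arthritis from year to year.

Apply 70% alcohol to the cleaned skin before flaming it. Once it has evaporated and all alcohol supplies are out of reach, flame for 2–4 seconds. Heat this brief can spare bacteria among the bristles, and the spectrometer identifies those as readily as true joint pathogens. Adding alcohol may roughly halve mixed cultures, although the evidence is slight and laboratories should monitor their own rate. Because considerable contamination persists, begin each carcass with an apparently healthy joint, prepared identically. A species found about as often in these controls is unconvincing as a cause without further evidence.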